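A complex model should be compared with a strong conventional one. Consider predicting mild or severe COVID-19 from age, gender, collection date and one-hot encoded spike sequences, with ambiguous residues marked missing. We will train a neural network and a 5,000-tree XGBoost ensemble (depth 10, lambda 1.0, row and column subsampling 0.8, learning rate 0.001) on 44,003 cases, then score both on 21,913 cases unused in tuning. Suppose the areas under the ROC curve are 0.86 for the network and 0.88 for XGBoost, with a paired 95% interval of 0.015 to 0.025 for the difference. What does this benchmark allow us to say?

Both models were scored on the same 21,913 cases, none used in tuning, so the paired interval is the appropriate measure of test sampling uncertainty. It lies well above zero.

That interval does not cover training randomness, and XGBoost samples rows and columns at random. Could a lucky seed explain its lead? The seed would have to move the area by about 0.02. Here each tree sees 80% of a large dataset and contributes only a tiny step, so the random draws average out over 5,000 trees. As a rough estimate, reseeding would move the area by 0.001 or less, far too little to close the gap.

We can therefore say that both models distinguish severe from mild cases well in this dataset, and that XGBoost outperforms this trained network by a modest but statistically clear 0.02 in area under the curve (95% interval 0.015 to 0.025). The network's added complexity brought no gain in discrimination over a strong conventional model.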